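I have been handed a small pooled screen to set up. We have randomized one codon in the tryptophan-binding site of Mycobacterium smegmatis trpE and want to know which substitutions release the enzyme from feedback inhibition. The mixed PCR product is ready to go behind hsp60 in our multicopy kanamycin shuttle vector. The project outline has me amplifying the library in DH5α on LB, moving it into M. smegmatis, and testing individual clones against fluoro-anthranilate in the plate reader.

A quick run through that outline could report that hardly any substitution relieves feedback, because the ones that do were lost before the screen began. The hsp60 promoter works in E. coli, where feedback-resistant trpE can be unclonable although wild type clones normally. Chorismate drain or excess anthranilate is the likely reason, and I cannot trust LB or the missing partner subunit to prevent either. Harmless library members would fill the plates and hide the loss.

My library therefore has to go from the ligation tube straight into M. smegmatis.

1. I will make electrocompetent M. smegmatis first. Only my separate wild-type control will be built in DH5α.
2. I will clone directionally to limit empty vector and set up a vector-only ligation alongside.
3. I will desalt the ligations into water and pulse them in 0.2 cm cuvettes, starting at 2.5 kV, 25 µF and 1,000 Ω.
4. Since ligations transform poorly, I will spread every recovery in full on 25 µg/mL kanamycin and wait three to five days.
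5. I will screen by PCR across a vector-insert junction, which shows orientation and ignores chromosomal trpE. The vector-only background will tell me how many extra colonies to pick.
6. I will digest amplicons from positives and sequence the promoter and whole insert. Rescuing plasmids into E. coli would impose the same filter again.
7. I will test fluoro-anthranilate in tryptophan-free medium. Feedback-resistant alleles are dominant and should lower susceptibility, while wild type should match empty vector.

The evidence for this precaution is slim, toxicity is unproven, and an M. smegmatis library is an extrapolation. I can check by giving DH5α a little of a known resistant allele's ligation beside the wild-type one. Recovering only wild type would suggest selection, whereas losing both would send me back to my ligation and cells.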